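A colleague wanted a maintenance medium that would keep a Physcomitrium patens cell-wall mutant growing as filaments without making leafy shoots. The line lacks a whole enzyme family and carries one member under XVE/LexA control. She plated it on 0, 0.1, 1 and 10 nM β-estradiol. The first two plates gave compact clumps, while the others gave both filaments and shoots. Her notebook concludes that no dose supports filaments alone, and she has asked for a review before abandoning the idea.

Stepping up tenfold is the normal way to find a working concentration, but it can jump over a narrow window. With this system in moss, doses only twofold apart can give different developmental states. The medium she wants could lie between 0.1 and 1 nM, where she has no plates.

The essential repair is to repeat with 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, along with 1 µM. Support for these low doses is narrow and comes from a different gene, so she should recentre in twofold steps around whatever transitions she sees. The last two plates test for a plateau. Should 1 µM increase expression or rescue, she should also titrate from 1 nM to 1 µM.

For uniform starting material, she should preculture on 1 nM, prepare protoplasts and let them regenerate for two days before transfer. Solvent-only colonies must become clumps again, and wild type must grow normally at every dose.

After five days she should score cell shape, subapical cell length and caulonema frequency. Colonies then go onto ammonium-free medium at the same doses for a gametophore count at four weeks. Liquid cultures are worth including, because a dose that gives no shoots on agar may allow rudimentary ones in liquid.

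She should rank filament growth and shoot formation by the first dose permitting each, then choose a dose between those thresholds if they separate. Appearance must guide this choice, since transcripts at low doses may sit near the RT-qPCR detection limit.

Where expression is measurable, the fraction restored is transgene abundance divided by the summed wild-type abundance of the family. It may level off below one, or overshoot enough to impair growth, so poor growth alone does not justify more estradiol. Finally, any partial knockouts offer a check on the intermediate forms. Unusually plentiful caulonemata may mean that rescue is still incomplete.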